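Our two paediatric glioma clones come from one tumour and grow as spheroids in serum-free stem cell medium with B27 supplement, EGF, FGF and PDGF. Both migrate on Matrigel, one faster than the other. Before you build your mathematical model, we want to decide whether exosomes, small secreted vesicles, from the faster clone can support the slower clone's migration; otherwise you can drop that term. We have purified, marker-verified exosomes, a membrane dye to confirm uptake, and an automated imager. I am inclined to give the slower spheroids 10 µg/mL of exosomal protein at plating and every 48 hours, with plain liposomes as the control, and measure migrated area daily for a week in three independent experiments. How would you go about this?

The liposomes supply lipid as well as acting as inert particles, and lipid can affect motility. However, B27 already provides fatty acids and albumin, so a little more is unlikely to matter. The membrane dye can form aggregates that resemble vesicles, but that affects the uptake images, while our decision rests on migration.

EGF, FGF, PDGF and Matrigel all encourage movement and division, so they will contribute to the area covered. They are the same in both arms, though, and the clones differ in speed on Matrigel anyway, so we have little reason to change those conditions.

The slower spheroids are harder to dismiss, because they also secrete exosomes. Their cells are tightly packed and release vesicles continuously into tiny spaces, so local concentrations could be high before we add anything. Since both clones come from one tumour, their vesicles may well share the cargo that supports movement. If that response is already saturated, and something else limits the slower clone's speed, another 10 µg/mL will do nothing despite clear uptake. The liposome wells contain the same native supply, so they cannot reveal this. We could then drop the term even though the faster clone's exosomes are fully able to sustain migration. To separate those possibilities, we need to lower the native supply and see whether the donor vesicles replace it.

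A misleading negative is plausible enough, though far from certain, that we should run this as a rescue experiment. We would keep your two arms and schedule, with vehicle, and repeat both with GW4869 to reduce exosome release. Because that inhibitor also alters sphingolipid metabolism, we should first find a dose that lowers vesicle output while sparing viability and growth for the week. If migration falls and the faster clone's exosomes restore it, or if they boost it outright, we keep the term. If they do nothing even with secretion suppressed, we can reasonably drop it.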